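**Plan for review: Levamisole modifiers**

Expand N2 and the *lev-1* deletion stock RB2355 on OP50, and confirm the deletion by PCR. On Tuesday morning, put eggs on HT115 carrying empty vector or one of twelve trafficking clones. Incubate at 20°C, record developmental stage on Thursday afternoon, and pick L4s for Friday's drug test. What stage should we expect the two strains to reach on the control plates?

Time both strains on your empty-vector plates before booking the drug test, and plan to replace RB2355. Expect N2 to be around L4 on Thursday, with RB2355 far behind even without a knockdown.

The stock carries an additional mutation in *chca-1*, which encodes a copper importer. Worms lacking it are only slightly slow on OP50, but run short of copper on HT115 and take about four days to reach mid-L4. Your PCR and maintenance plates would miss this, leaving you to blame *lev-1*, whose deletion alone allows normal growth.

For the pilot, follow N2, RB2355 and an independent *lev-1* null from egg to mid-L4 on both foods at once. Bleach the eggs and use pure HT115, as even 1% OP50 softens the delay. An extra HT115 set with 10 µM CuCl2 should show full rescue.

If you need this particular allele, outcross it and select a genotyped line that develops normally on pure HT115. Otherwise, run the twelve clones in the independent null.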